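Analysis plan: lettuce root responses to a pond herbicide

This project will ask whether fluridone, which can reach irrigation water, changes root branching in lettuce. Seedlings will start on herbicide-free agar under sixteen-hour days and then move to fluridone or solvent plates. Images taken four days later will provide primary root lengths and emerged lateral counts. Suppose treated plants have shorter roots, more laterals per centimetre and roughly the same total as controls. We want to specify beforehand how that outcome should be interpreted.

That outcome alone would not show whether branching had changed. Each root will include tissue made before exposure and tissue made during it. In young plate-grown Arabidopsis under constant light, transfer to fluridone can increase emerged laterals on the first and decrease them on the second. Totals can mask this, and scoring only new growth overlooks the increase. In lettuce under long days this is a possibility to test, and the higher density could be entirely due to length.

We will collect the data as follows.

1. At transfer, the position of every root tip will be marked on both herbicide and solvent plates. The rest of the analysis depends on this step.
2. On day four, emerged laterals will be counted separately above and below the mark.
3. The length of each zone will be measured.
4. Each zone will be compared with the same zone in transferred controls, using two-sided comparisons that account for plate.

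A higher count above the mark will be read as a real local increase, because a shorter denominator cannot produce it. If there is also a lower count below, we will conclude that the total hid opposite changes, while noting that the decrease may partly reflect reduced growth. If counts match controls in both zones, with reasonably narrow confidence intervals, and the new zone is shorter, we will attribute the higher density to length.

An increase would not reveal its own cause, since either extra initiation or earlier emergence could produce it. Should a conclusion depend on initiation, we will grow 12 to 15 seedlings per treatment and count on days four and seven. Controls catching up above the mark would suggest faster emergence, and any claim of extra initiation will require primordium counts in cleared roots.

We will call the density change a length effect only if the results from both zones support it.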